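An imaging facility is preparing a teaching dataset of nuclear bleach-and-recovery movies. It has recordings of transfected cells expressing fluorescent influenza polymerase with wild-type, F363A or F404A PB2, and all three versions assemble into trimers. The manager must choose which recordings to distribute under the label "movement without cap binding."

1. Does F363A deserve the label because it moves about four times faster?

No. Although assembled, it largely loses RNA polymerase II association, which could itself speed recovery.

2. Can F404A take the label instead?

Not yet. It retains that association and normal speed, but laboratories disagree about its cap-dependent defect, so it might still bind caps.

3. What would justify the label?

Show that the actual construct lacks cap binding and cap-dependent transcription. Then pull down tagged PB1 and confirm wild-type levels of endogenous RNA polymerase II per recovered complex.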